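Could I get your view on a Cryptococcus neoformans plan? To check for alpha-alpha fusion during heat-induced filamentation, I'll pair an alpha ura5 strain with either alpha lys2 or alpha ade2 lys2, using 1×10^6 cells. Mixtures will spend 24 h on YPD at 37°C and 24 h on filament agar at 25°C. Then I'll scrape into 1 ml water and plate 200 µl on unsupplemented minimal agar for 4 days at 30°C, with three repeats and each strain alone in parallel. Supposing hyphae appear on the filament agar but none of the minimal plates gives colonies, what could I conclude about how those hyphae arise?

I first want to know how many fusions could go unseen. Plating 200 µl samples a fifth of each harvest, so three repeats cover 0.6 of one patch per pairing. Zero colonies puts the 95% upper limit at about five recoverable prototrophs per patch. Roughly half of random fusions would join identical genotypes and fail to complement, raising that to about ten. The starting million cells may reach roughly ten to a hundred million on YPD, so this is a sensitive test.

Next I consider recovery. Hyphae embed in agar and scrape poorly, and fusion products may not all grow. Even at only 10% recovery, though, the limit is roughly 100 fusions per patch. Thousands of independent hyphae, if each required fusion, should still yield tens to hundreds of colonies, whereas a handful could be missed. I'd therefore count hyphal origins and run a marked a-by-alpha pair to confirm recovery.

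Could selection run out of time or nutrients? Four days at 30°C is ample for ordinary prototrophs, and the auxotrophic background cannot grow enough to exhaust the plate. The markers complement in both pairings, and a fusion product should be at an advantage on nutrient-poor filament agar.

Provided hyphae are plentiful and the positive control works, I'd conclude that they mostly arise from single cells without alpha-alpha fusion. I couldn't exclude rare fusion, or fusion confined to mothers and daughters, and I couldn't call the hyphae haploid, because endoreplication produces no prototrophs. Watching isolated cells filament and measuring blastospore ploidy would address those remaining possibilities.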